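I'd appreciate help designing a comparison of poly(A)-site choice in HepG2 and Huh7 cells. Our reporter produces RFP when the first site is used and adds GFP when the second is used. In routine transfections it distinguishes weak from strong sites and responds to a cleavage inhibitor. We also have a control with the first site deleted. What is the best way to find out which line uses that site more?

Put both constructs into the genome with piggyBac before comparing. A transient reporter can pass both your checks and still blur a real difference between lines, which integration can reveal. Make three independent pools per construct in each line, and select for roughly a fortnight to lose free plasmid. Then measure median log2(RFP/GFP) in red cells and subtract each line's deletion control. The higher-scoring line favours the first site. Few lines have been examined this way, so verify the direction with endogenous RT-qPCR across several genes, including intronic sites.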